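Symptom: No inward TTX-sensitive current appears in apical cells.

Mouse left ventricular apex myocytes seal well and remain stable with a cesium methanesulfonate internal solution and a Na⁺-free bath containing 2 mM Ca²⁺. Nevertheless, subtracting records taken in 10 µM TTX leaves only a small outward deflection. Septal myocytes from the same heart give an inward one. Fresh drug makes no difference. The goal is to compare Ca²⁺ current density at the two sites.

**Likely cause:** Internal Cs⁺ is escaping through Na⁺ channels and outweighing the incoming Ca²⁺. The subtracted trace includes both movements because TTX shuts their shared pathway. Adding more blocker cannot separate them.

**Remedy:** Switch both regions to an internal solution based on impermeant N-methyl-D-glucamine (150 mM, with 5 mM EGTA and 4 mM Mg-ATP, adjusted to pH 7.3 using HCl). Leave out all cesium, potassium and sodium, then repeat the measurement. If the deflection stays outward, dialyze longer and look for drift. Never report the current as missing on the strength of cesium recordings.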